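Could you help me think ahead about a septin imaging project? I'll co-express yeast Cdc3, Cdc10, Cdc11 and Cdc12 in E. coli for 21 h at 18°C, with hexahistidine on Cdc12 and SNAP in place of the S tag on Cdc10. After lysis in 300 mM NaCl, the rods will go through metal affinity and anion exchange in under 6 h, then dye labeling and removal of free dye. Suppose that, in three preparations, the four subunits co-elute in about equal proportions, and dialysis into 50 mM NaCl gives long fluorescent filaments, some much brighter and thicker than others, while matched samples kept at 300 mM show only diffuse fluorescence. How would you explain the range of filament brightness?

Yeast septin rods join end to end in low salt, and the resulting filaments pair and associate sideways. A single filament is far narrower than the optical resolution, so neighbouring strands merge into one brighter line.

One concern is that SNAP on the central Cdc10 could destabilize the rods and produce bright aggregates. That would require substantial subunit loss or misfolding. However, your affinity tag is on Cdc12, and all four subunits stay together in roughly equal amounts through two columns. The same labeled material also remains diffuse at 300 mM and forms long filaments at 50 mM, which fits normal assembly and makes significant tag damage unlikely.

Uneven labeling could also vary the brightness. With two SNAP tags per roughly 32 nm rod, though, each micrometre of filament has about 60 labeling sites. Random occupancy might cause some speckling, but it would hardly make whole filaments several times brighter or thicker.

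The range most likely reflects different numbers of laterally associated filaments, with the faintest being single or paired filaments and the brightest being bundles. Background-corrected intensity per unit length should roughly track strand number in unsaturated images, and negative-stain electron microscopy would give you actual counts.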